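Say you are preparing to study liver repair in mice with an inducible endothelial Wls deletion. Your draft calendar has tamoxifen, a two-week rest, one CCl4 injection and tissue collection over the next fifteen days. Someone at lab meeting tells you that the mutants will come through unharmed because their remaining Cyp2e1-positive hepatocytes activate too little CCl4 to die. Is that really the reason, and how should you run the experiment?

That explanation is possible, but it has not been demonstrated. The protection itself is established: with deletion two weeks ahead of a single dose, expect no visible damage, although a few pericentral layers still stain for Cyp2e1. Your calendar would leave you with no detectable lesion to follow, so reverse the order.

1. Select Cdh5-CreERT2;Wls(f/f) mice that have never received tamoxifen, so that Wls is intact at the time of injury. Handle Cre-only littermates identically, and assign some of each genotype to vehicle in place of CCl4.
2. Give CCl4 first. On day 0, inject 1 μL/g body weight intraperitoneally, diluted fourfold in corn oil. This ordering matters more than anything else in the procedure.
3. Follow with intraperitoneal tamoxifen at 250 mg/kg on each of three consecutive days, so that the gene is lost during recovery.
4. Measure ALT/AST on day 2 and stain for F4/80 on day 5. Expect similar enzyme rises and perivenous macrophages in both genotypes. These readings document injury, which pericentral markers cannot do for you.
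5. Stain for glutamine synthetase (GS), Cyp2e1 and E-cadherin on days 5, 7 and 15 to follow zonation. Controls regain it. Mutants keep almost no GS, a narrow Cyp2e1 zone and perivenous E-cadherin.
6. Read each genotype against its vehicle group. Deletion by itself gives that pattern within two weeks, so these stains alone cannot distinguish failed repair from a failure to maintain zonation.

Before committing the full cohort, try the schedule on about three mice per genotype, plus vehicle-treated mutants. Compare ALT/AST on days 1 and 2 and necrosis on day 2. If injury differs even with CCl4 given first, do not credit later differences solely to repair. If it matches, book the main experiment on that schedule.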